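Four days after an irritant is injected, a mouse's abdomen can hold a normal number of macrophages even though they migrate badly. Slower entry possibly balances slower exit. More generally, an unchanged total need not mean unchanged turnover.

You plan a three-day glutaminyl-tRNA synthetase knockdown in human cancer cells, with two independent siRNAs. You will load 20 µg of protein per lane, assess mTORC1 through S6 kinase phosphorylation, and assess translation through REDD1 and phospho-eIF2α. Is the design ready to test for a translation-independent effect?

Notice that a level is being read as a speed, although input and output can shrink together.

| Macrophages | Knockdown |
|---|---|
| Cell count | REDD1 band |
| Entry | Synthesis |
| Exit | Degradation |
| "Migration is normal" | "Translation is normal" |

The risk is false reassurance. Synthesis can fall by about 70% here without a change in either marker. The table shows how that is possible for REDD1, but the real cause is unknown, and phospho-eIF2α covers only one route to inhibition.

Before starting, add these steps:

- Measure synthesis for each knockdown on day three, using two hours of [³⁵S]methionine/cysteine incorporation.
- Subtract background from cells given 100 µM cycloheximide 30 minutes beforehand, and compare with non-targeting siRNA.
- If synthesis falls, match the deficit for three days with cycloheximide, and separately with lactimidomycin. Test whether they reproduce the change in phosphorylated over total S6 kinase.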